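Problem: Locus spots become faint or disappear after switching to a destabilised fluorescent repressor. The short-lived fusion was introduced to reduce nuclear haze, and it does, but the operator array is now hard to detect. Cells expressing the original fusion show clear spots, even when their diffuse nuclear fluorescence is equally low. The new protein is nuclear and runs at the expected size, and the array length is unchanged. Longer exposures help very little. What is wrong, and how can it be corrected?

Most likely, the fusion is degraded while bound, which empties operators. Degradation acts as an extra off-rate: apparent Kd = (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. A tight binder normally leaves slowly, so turnover can greatly reduce its occupancy at the same free concentration. Longer exposures barely help because they also collect more background.

I would try these corrections in order:

1. Return to the stable fusion and reduce haze through lower expression, using a weak promoter, low induction or sorting for dim cells. Your comparison already shows that this works. Choose the lowest expression at which spot brightness is near its plateau.
2. With an inducible promoter, give a short pulse of the stable fusion, then wait a few hours for it to mature.
3. If you need rapid turnover, use a weaker degron and a fast-maturing fluorophore such as superfolder GFP or mNeonGreen. Aim for a half-life several times both the residence time on DNA and the maturation time.

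The effect's size depends on the repressor and degron, so plot spot intensity against nuclear background for each fusion. Spots should also brighten at matched background if you slow degradation, for example with 10 µM MG132 for two to four hours in mammalian cells.

Immature, dark molecules occupying operators can add to the dimming. To check, compare the fusions by western blot at matched nuclear fluorescence, looking for more destabilised protein per unit of fluorescence.

The degron may also directly impair binding or oligomerisation. Suspect this if ChIP at the array stays low with degradation blocked, then move the degron or add a flexible linker.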